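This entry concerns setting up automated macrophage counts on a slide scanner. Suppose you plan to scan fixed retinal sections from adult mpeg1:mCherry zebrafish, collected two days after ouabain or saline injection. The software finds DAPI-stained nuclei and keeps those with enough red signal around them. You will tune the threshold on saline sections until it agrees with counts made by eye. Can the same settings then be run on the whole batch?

Do not make red signal the condition for keeping a nucleus. In the first three days after ouabain, the gl23 mCherry line can leave macrophage-like cells unlabelled, while marking every L-plastin⁺ leukocyte in controls. A routine that is perfect on saline slides can thus undercount only the lesioned ones. Checking red cells by eye will not expose this. Nor can you rely on a lower threshold, since faint signal is only one possible explanation.

Add rabbit anti-zebrafish L-plastin at 1:10,000 overnight, followed by a far-red secondary at 1:200 for one hour. Have the software keep inner retinal nuclei surrounded by that stain, and store mCherry intensity only as an extra measurement. Check the segmentation against manual L-plastin counts in both lesioned and saline sections. Export cells per 1000 µm² and per 100 µm along the base of the outer nuclear layer, as the lesion changes thickness.

The stain also detects other leukocytes. Name the output column "leukocytes", and reserve "macrophages" for what morphology or mfap4 staining supports.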